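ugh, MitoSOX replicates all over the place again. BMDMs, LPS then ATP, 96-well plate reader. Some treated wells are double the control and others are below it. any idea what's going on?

My best bet is uneven cell loss. ATP makes primed BMDMs round up, detach and pyroptose, so washed wells can fall below control. Meanwhile, oxidized MitoSOX binds nuclear DNA in dying cells, so wells that keep them read high. Look at your highest and lowest wells under a fluorescence microscope. Bare patches and red nuclei would largely settle it.

Next time, load 2.5 µM MitoSOX for 15 to 20 minutes at the end of priming, wash gently into warm HBSS with calcium and magnesium, and take a baseline. Then add ATP and read every two minutes for 30 minutes without further washes, normalizing each well to its baseline. Run parallel wells with SYTOX Green and only trust the period before they turn positive. If you need later readings, try 5 mM glycine from an hour before ATP onward to limit rupture, and check that LDH release falls. It won't prevent detachment or close gasdermin D pores, so still look for red nuclei.

If the monolayers look even, suspect ATP delivery, especially if the signal follows pipetting order. Use a fresh aliquot at pH 7.4, since unneutralized ATP is acidic, and add it by multichannel. If the scatter follows plate position, fill the outer wells with PBS and let cells settle for 20 minutes at room temperature after seeding.

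Include cell-free dye blanks and 10 µM antimycin A as a positive control. If antimycin barely clears untreated cells even with fresh dye, you're mostly reading noise, and I'd switch to flow cytometry with a far-red viability dye.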